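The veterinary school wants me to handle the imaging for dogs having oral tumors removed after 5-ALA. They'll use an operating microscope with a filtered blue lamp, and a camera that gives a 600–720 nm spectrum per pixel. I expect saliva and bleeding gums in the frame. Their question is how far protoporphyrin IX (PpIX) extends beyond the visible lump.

Faint edges will depend on my baseline. Autofluorescence drops toward the red, yet backgrounds on the Pentero with Blue 400 can go up, so I'll allow for that here too. Forcing a decline would probably shortchange weak signal. I'll fit PpIX, its photoproducts and a straight line free to tilt either way.

Bleeding will shift the detection limit, which rules out one concentration threshold. I'll use each pixel's residual variance and fit covariance to get a 99.99% confidence half-width, and mark PpIX only where its amplitude exceeds that width.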